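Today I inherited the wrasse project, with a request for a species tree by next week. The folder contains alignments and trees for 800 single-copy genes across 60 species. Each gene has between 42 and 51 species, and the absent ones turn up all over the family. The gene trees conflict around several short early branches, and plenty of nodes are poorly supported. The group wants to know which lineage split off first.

I start by counting absences per gene and looking at where they fall. Hybrid weighted ASTRAL can lose to ASTRAL-III when scattered gaps reach about 80%, which would send me to Asteroid and unweighted ASTER alongside ASTRAL-III. Genes limited to particular clades would point to support-weighted ASTRID. Mine lack only 15–30% of species, spread across the family, so neither concern applies and weighting should help. I'll keep the weak branches, compute aBayes supports, rescale each as (3s − 1)/2, and run hybrid weighted ASTRAL as usual.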